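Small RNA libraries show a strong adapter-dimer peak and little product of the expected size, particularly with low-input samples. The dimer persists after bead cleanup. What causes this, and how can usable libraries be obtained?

Dimers form when leftover 3' adapter ligates to the 5' adapter. With little RNA, adapters are in huge excess and the dimer dominates PCR. It is only about 22 bp shorter than a miRNA library, too close for beads to separate well.

To rescue existing libraries, run them on 6 to 8% native PAGE and excise the product, typically 140 to 150 bp against 120 to 130 bp for dimer, depending on the kit. Pooling indexed libraries first makes faint bands easier to recover. Elute overnight and precipitate with glycogen.

For new libraries, dilute both adapters and the RT primer, testing 1:2, 1:4 and 1:10. Remove excess 3' adapter, or block it by annealing the RT primer, before 5' ligation. Use as much RNA as possible and the fewest PCR cycles that work, usually 15 to 18 at low input.

Run good control RNA at matched input and a water blank alongside. If only the control works, suspect small RNA loss or inhibitors, and use an extraction that retains small RNAs, with an extra wash. If the control also fails at high input, replace the ligases and adapters. If only low inputs fail, switch to a kit with dimer suppression, such as QIAseq miRNA or NEXTFLEX.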